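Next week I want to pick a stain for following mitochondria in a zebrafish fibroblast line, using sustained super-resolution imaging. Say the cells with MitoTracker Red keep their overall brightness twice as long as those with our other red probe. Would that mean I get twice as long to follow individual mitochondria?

I couldn't conclude that without knowing where the light comes from. In U-2 OS cells under continuous structured illumination, 0.5 μM MitoTracker Red appears in the endoplasmic reticulum, so overall brightness exaggerates useful signal. I need to check whether my fish cells share that problem.

I'll try thresholding each frame, make sure I'm capturing dim mitochondria without reticulum, and graph their mean intensity with the cell average. Off-target signal and swelling will each get their own score. If the graphs disagree, I'll pick my stain by the mitochondrial one.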